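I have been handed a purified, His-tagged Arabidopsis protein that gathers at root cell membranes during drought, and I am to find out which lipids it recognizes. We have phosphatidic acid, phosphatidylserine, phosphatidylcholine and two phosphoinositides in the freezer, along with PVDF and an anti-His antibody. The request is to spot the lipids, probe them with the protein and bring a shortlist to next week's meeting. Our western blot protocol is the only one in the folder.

My instinct is to block first, but that could weaken or erase real binding and leave my shortlist incomplete. Lipid head groups are tiny, so bulky blocking proteins may cover them before my protein arrives. I need blocking and binding to happen together.

I will spot 1 µL of each lipid at 10, 1, 0.1 and 0.01 mg/mL and dry the membrane for an hour. Meanwhile, I will make fresh 3% BSA in PBS with 0.1% Tween 20 (PBST) and mix in my protein at 2 µg/mL. The dry membrane goes straight into that mixture and rocks for 1.5 hours at room temperature. Primary and HRP-conjugated secondary antibodies follow, for an hour each in blocking buffer, with four 10-minute PBST washes after every incubation. Then I will detect by chemiluminescence.

My controls will be solvent, a nonbinding lipid, an unrelated His-tagged protein and a known binding pair. Since the evidence is limited and masking is unproven, I will also pre-block a duplicate, matching protein incubation and exposure. Any hits will need confirming by liposome sedimentation.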